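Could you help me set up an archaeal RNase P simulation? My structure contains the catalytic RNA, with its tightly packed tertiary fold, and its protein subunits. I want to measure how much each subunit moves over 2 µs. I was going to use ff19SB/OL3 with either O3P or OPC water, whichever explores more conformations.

Start with ff14SB/OL3 in SPC/E and matching ions, which may be safer for long runs of such RNA. Selecting for motion can reward damage. With ff19SB/OL3, polarizable O3P unravels some RNA-bound proteins from their long loops and termini within hundreds of nanoseconds. Fixed-charge OPC treats proteins better, but microsecond runs in it disrupt some intricate RNA folds and the L1 stalk's protein-RNA interface.

Track native protein, interface and RNA tertiary contacts for the full 2 µs. If you add matched OPC replicas, treat recurring, lasting losses absent from SPC/E as probable damage, and inspect those regions.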